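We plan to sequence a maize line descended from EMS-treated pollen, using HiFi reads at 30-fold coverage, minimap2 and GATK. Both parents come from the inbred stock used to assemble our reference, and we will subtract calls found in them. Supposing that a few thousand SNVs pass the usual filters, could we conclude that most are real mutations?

Yes. Counting departures from a standard does invite false discoveries, as when crystallographers mistake the shifting loops of a protein for bound compounds. Across millions of reads, even occasional misplacement could outnumber real changes.

In maize, that becomes serious when the sample carries sequence that the reference lacks. Those reads settle confidently on related repeats and yield false SNVs, and repeat-aware Winnowmap2 tends to score worse than minimap2. But your plants come from the reference's own stock, and EMS mainly changes single bases, so the reference represents them well and their reads have proper places to go. Keep minimap2 and your usual filters, and interpret the calls as planned.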